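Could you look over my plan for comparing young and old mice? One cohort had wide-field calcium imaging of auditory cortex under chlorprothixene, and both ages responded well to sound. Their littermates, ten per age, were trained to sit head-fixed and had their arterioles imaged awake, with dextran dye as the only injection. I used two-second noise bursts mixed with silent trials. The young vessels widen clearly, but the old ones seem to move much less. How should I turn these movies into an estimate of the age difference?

Diameter traces like yours arise when active cortex signals to nearby arterioles and their smooth muscle relaxes. A sedative can interfere with that response. Under chlorprothixene, dilation may almost vanish even though wide-field calcium signals look healthy, so two groups can appear equally unresponsive. Where vessels must be measured in anaesthetised mice, the better choice is about 1% isoflurane without that sedative. Responses then come later but remain as large or larger, although they reportedly shrink above about 1.5%.

In your experiment, chlorprothixene went only to the calcium cohort. The animals that supplied the diameters never received it, so you can analyse their movies in the standard way, with no repeat experiment.

1. Correct the movies for motion, and discard badly displaced trials by the same rule at both ages.
2. Confirm that each vessel is an arteriole in sound-responsive cortex.
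3. Match the ages for vessel calibre and depth, so that sampling does not masquerade as ageing.
4. Measure the width across each vessel in every frame, align the traces to sound onset, and average them.
5. Take the baseline from just before the sound. Choose a peak window from your awake traces that is wide enough to include any slower responses in old mice.
6. Compute dilation as 100 × (peak − baseline) / baseline, and tabulate baseline diameter, onset time and peak time beside it.
7. Process the silent trials identically. Laboratories do not all agree about these drug effects, and this is your own check on the preparation: young mice should respond well beyond their silent fluctuations.
8. Average the vessels within each animal, and report the old-minus-young difference with a confidence interval.

If the smaller response holds up, read it as an age-related reduction in sound-evoked dilation. Sedation of the littermates cannot explain it.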